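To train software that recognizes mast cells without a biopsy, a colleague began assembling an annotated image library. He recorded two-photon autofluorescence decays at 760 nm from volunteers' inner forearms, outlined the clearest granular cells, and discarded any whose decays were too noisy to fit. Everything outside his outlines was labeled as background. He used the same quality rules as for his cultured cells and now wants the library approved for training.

The library is likely to teach the software that many long-lifetime mast cells are background. In unsensitized cultures those cells are somewhat brighter and pass quality rules easily. In living skin the ranking flips, and they are 2.5 to 3 times fainter than short-lifetime cells. Choosing clear cells and rejecting noisy decays both work against them. A test set annotated in the same way would conceal the omission.

He should rebuild the library as follows.

1. Collect pilot images in living skin at one safe power. Signal varies with power squared, so photons per milliwatt cannot be borrowed from another setting. Sensitized cultures and frozen sections are poor substitutes because they understate the brightness gap.
2. Search around capillary loops at depths of 80–120 µm. Outline granular cells about 10 µm wide, deliberately inspecting gaps in the collagen second-harmonic image for faint, round ones.
3. Fit two exponentials and obtain τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Begin with classes below 800 ps and above 1,000 ps, then inspect the distribution. Elastin lies near 1,600 ps.
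4. Compare the classes at matched depths and let the faint one set the exposure: pilot time × required photons / pilot photons, using binned counts. If a 6-second frame supplies 40% of the requirement, use 15 seconds. Lower the detection threshold to include these cells. This step matters most.
5. Mark any remaining unfittable candidates as uncertain, so that they do not become background examples.
6. Revisit some fields with more exposure and a lower threshold. Growth in the long-lifetime share means that cells are still being lost.

The labels will remain imperfect, since dendritic cells and some macrophages overlap in lifetime and no stain confirms identity in these volunteers. He should retain shape and granularity as criteria, and remeasure brightness before extending the library to darker skin, other sites or another microscope.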